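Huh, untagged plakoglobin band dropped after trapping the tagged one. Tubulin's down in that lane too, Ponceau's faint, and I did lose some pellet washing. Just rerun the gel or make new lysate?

Make new lysate. Faint Ponceau, low tubulin and a lost pellet all point to less material in that lane, so the plakoglobin drop isn't evidence of a trapping effect. Rerunning with matched loading is fine for a quick look if you have enough left, but plakoglobin is split between soluble and insoluble junctional pools, and losing pellet after lysis could have changed their proportions. If you only lost intact cells before lysis, that rerun should be enough.

For the new samples, rinse the cells on the dish and scrape directly into hot SDS buffer, around 2% SDS, so there's no pellet to lose and the desmosomal pool is included. Heat, shear the DNA and run a BCA assay before adding reducing agent and dye. Load about 10 to 20 µg per lane, with trapped and control samples prepared together.

Include a half-load of the control to check that you can detect a twofold change, and normalise to total protein. If the untagged band recovers, it was just sample loss. If it stays low with even loading across independent preparations, follow it up.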